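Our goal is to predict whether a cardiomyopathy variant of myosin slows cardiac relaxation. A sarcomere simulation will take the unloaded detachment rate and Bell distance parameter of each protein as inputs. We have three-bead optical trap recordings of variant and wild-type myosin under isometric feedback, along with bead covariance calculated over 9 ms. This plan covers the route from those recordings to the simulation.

The prediction depends on counting each attachment once. Feedback recordings can contain momentary covariance rises that pass for detachments, even when a complete return to the unbound mean is required. Their rate adds roughly to the true rate, which distorts slow, loaded detachment most and shrinks the distance parameter. The simulated heads would then release too readily under load.

1. We will detect candidates without any duration filter.

2. We will fuse consecutive candidates only when their separation is below 18 ms, or two windows, and force on the steered bead does not come back to its unbound level, within noise.

3. We will then exclude events below 18 ms and measure force against the relaxed baseline following final detachment.

4. We will fit k(F) = k0 exp(−Fd/kBT), allowing for the cutoff. Here k0 is the unloaded rate, F is resisting force, d is the distance parameter, and kBT is thermal energy.

How often the rises occur is not established. We will report each protein's merged fraction and rerun the simulation with unmerged fits and alternative gap limits.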